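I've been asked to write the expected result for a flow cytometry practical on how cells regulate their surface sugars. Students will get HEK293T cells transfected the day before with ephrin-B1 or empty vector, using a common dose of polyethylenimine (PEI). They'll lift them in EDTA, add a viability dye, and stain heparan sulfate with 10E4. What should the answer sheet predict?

Dead cells soaking up antibody are the classic classroom nuisance, but the dye lets us gate those out.

I'm less comfortable that the sample we call normal has been exposed to something that acts on the stained molecule. If preparation pushes a reference down, any sample that holds its ground looks elevated, and two histograms can't reveal which one moved.

PEI causes cells to take in their heparan sulfate proteoglycans, so our vector sample is likely to be dim. Ephrin-B1 probably limits that loss, though the evidence is mostly qualitative and I can't promise a size. I expect its histogram to lie to the right, and the whole class to conclude, without justification, that it raises resting heparan sulfate.

The sheet must explain that a common PEI dose doesn't cancel when one protein counteracts it. I'll add untreated cells and a Lipofectamine version of each transfection, all harvested together. Beforehand, I'll check that the lipid doesn't lower staining and that ephrin-B1 expression is comparable. My prediction will read: PEI with vector should fall below untreated cells, PEI with ephrin-B1 should lie closer to them, and both lipid samples should roughly overlap them. To claim a true increase, students must see ephrin-B1 exceed untreated cells with both reagents.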